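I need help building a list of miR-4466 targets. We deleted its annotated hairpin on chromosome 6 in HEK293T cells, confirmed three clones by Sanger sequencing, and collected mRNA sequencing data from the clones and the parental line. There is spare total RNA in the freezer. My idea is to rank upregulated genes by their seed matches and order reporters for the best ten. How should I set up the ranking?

Before ranking anything, measure mature miR-4466 in that frozen RNA. Like miR-1275, it also matches transcribed ribosomal DNA, which older assemblies mostly lack, so your deletion may leave a source behind. Search a telomere-to-telomere assembly with the mature sequence to list candidates. Transcription alone does not prove they contribute, and the evidence across labs is mixed.

Divide each clone's normalised level by the parental level, using a target-free synthetic RNA pool to define background. If the RNA is gone, rank as planned. If much remains, unchanged genes cannot be dismissed as targets.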